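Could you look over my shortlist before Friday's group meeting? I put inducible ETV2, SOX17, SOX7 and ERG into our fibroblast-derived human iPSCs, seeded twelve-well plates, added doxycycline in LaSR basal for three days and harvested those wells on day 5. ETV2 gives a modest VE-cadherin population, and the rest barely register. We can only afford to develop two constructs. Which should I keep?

The usual move is to keep the two highest percentages, but one medium and no passage can make a strong factor look inactive. Sparse replating can take SOX17 from almost nothing to approaching half VE-cadherin-positive, without extra growth factors or longer induction. ETV2 can go from about a third to nearly complete conversion just by using plain DMEM/F12. Keep all four for another round.

1. Induce each in LaSR basal, mTeSR and plain DMEM/F12 with at least 500 ng/mL doxycycline, holding growth factors constant.
2. On day 2, dissociate half the wells with Accutase. Replate at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. Leave the others undisturbed, and include uninduced controls.
3. Score VE-cadherin, CD34 and CD31 separately. Count converted cells, correcting for the fraction replated, and then choose.

Afterward, try 25 ng/mL FGF2 from day 2 if CD31 lags, but do not count on it replacing the passage. The replating benefit is known mainly from one SOX17 line, so confirm your choices in a second line.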